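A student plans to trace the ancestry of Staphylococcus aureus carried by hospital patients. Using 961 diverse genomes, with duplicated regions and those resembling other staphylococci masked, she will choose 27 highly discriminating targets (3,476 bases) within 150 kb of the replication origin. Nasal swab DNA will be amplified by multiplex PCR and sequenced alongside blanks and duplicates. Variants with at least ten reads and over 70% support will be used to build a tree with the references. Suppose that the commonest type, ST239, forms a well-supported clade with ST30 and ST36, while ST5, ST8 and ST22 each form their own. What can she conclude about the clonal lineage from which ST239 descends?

A few thousand well-chosen bases can usually recover the major S. aureus lineages, because the species is largely clonal and most of its chromosome shares one history. Here, however, every target lies near the origin, so a single large recombination event could replace them all.

That is what happened in ST239. It is a hybrid in which roughly 600 kb spanning the origin, about a fifth of the chromosome, came from an ST30-like donor, while the remainder came from an ST8-like parent. All 27 targets fall inside the imported segment. They will therefore agree in placing ST239 with ST30 and its relative ST36, giving strong support. Masking duplicated regions and sequences resembling other species does not remove an exchange within S. aureus, and blanks and read thresholds cannot flag it because the sequences are correct. Targets spread around the chromosome, or whole genomes, would reveal both parents.

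She can conclude only that ST239's origin region is ST30-like. Its clonal backbone descends from ST8 (clonal complex 8), which her tree cannot show.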